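A single changed DNA letter can stop a regulatory protein from opening chromatin in one cell type. Search a whole tissue's accessible regions for such changes, and irrelevant variants swamp the pattern. It emerges when the search, controls included, is confined to that cell type's regions.

Worm researchers have a related difficulty when they judge neuropeptide release by its uptake into scavenger cells. Uptake can stay flat while stimulated neurons dim, probably because other neurons supply peptide continuously and the scavengers digest it. Either measurement depends on what else is counted with the target.

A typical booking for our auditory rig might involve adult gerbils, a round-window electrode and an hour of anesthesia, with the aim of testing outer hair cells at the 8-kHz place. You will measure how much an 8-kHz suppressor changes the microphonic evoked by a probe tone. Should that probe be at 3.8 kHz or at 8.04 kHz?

We ask users to consider what gets added together under each option. The suppressor defines a set of hair cells, much as the geneticist defines a set of regions, and the electrode collects their output as indiscriminately as a scavenger cell. Selecting the right set is not enough here, because its members can subtract from one another. An 8.04-kHz probe peaks among these cells and should drive them at widely differing phases. A 3.8-kHz wave passes them on the way to its own peak and should drive them nearly together. The close pair could spend your hour on a signal buried in noise.

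We recommend starting with 3.8 kHz. The change you measure, called the residual, still belongs to the suppressor's place. In chinchillas, such spacing gives residuals about 8 dB below the probe-alone microphonic, against about 18 dB for close tones at 4 kHz. Those sizes are unconfirmed in gerbils, so try both pairs in your first animal, with the probe at 30 dB SPL and the suppressor at 55. Book enough averaging to put baseline residuals at least 6 dB above noise.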